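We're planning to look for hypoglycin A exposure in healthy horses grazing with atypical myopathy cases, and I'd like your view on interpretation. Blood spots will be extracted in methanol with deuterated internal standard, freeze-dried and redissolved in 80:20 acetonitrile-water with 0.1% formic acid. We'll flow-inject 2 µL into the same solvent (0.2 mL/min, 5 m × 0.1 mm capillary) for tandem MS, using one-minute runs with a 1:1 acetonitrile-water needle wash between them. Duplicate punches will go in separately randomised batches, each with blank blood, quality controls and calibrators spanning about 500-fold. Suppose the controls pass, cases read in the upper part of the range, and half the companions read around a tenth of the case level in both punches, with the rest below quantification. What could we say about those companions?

Flow-injection tandem MS measures hypoglycin A by its mass transition, with the deuterated standard correcting for ion suppression. Every sample travels through the same tubing, so could the companions' signal be carryover from cases? That would require roughly 10% carryover despite washing, and the same horses following high samples in both independently randomised batches. With clean blanks and agreeing duplicates, that is implausible. A tenth of the case level also sits comfortably within your 500-fold range.

Those companions have absorbed hypoglycin A while remaining clinically healthy at sampling, indicating subclinical exposure with lower blood concentrations than the cases. The others had no quantifiable hypoglycin A when sampled.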